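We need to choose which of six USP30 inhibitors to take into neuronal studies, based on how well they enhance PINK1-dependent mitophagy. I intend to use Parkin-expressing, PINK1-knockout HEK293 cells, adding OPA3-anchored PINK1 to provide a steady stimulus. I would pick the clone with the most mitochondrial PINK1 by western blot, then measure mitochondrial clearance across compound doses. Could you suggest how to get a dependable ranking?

Your ranking depends on having a PINK1 signal to enhance, and the strongest band doesn't establish one. OPA3-tethered PINK1 reaches high levels in Flp-In T-REx HEK293 cells without detectably phosphorylating Parkin or ubiquitin, depolarized or not. In such a clone, good compounds could look useless.

First, build the screening line with the HSP60 presequence, residues 1–27, followed by PINK1 from Ile111 through residue 581. Once depolarized, it gives approximately normal phosphorylation.

Next, check your anchored construct, because labs disagree and some find that it recruits Parkin. Compare it with wild type, kinase-dead D384A and the HSP60 version after 3 hours in vehicle or 10 µM CCCP. Prepare mitochondria cold, with 200 mM chloroacetamide plus phosphatase and protease inhibitors, and probe for PINK1 and phospho-Ser65 ubiquitin. The anchor qualifies only if it signals when expressed at the level of depolarized wild type.

Expect the HSP60 line to respond to CCCP. Choose a clone whose phospho-ubiquitin resembles wild type's, and rank the inhibitors by the extra clearance they produce under depolarization, subtracting their effect in D384A cells.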